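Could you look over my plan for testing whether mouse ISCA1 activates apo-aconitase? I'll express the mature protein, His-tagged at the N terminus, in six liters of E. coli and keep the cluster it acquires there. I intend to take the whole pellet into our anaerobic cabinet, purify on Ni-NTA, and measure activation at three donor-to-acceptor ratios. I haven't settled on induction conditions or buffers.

Taking everything into the cabinet is standard, and works for ISCA2, but your protein can precipitate there. Air-purified ISCA1 retains nearly one [2Fe–2S] cluster per dimer.

One workable recipe starts with overnight induction at 20 °C using 0.5 mM IPTG. Sonicate in air in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Clarify at 4 °C, bind to Ni-NTA equilibrated in that buffer minus DTT and PMSF, and elute with 200 mM imidazole. Check for 320 and 420 nm bands and almost one iron and one sulfide per monomer. Loading and transfer don't come out alike in every lab, so pilot the activation too.

Initially, process half the pellet identically in the cabinet. Spectra come first, since oxygen can modify a cluster without stripping it. Prefer the cabinet if they differ, and the greater amount of soluble, loaded protein if they match. Should air alone work, corroborate the cluster type by whole-cell Mössbauer spectroscopy. Then run your three ratios inside the cabinet, with DTT present.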